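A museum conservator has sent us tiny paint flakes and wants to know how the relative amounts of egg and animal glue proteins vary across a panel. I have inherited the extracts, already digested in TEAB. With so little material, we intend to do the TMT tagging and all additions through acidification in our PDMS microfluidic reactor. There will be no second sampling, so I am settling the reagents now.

Whatever the peptides came from, the walls are PDMS, so routine hydroxylamine quenching followed by formic acid could darken them and raise bubbles that displace irreplaceable sample. I will stop the tags with Tris instead, bringing it to 50 mM from a 200 mM, pH 8 stock. After an hour of shaking to allow for slow mixing, I can acidify to 5% formic acid with the TEAB still present. Experience with this is limited, so I will watch a blank for gas or discoloration before loading any paint extract.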